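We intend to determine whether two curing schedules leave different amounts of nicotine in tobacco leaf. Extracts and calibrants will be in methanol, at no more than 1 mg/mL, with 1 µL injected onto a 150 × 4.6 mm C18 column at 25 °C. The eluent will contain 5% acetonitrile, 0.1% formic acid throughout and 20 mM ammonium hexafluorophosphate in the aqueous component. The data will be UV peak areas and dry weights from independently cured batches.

The extracts will be injected directly in methanol and quantified by ordinary external calibration.

The sample solvent deserves attention in this type of separation when the salt is scarce. With only 5 mM hexafluorophosphate, 1 µL of 1 mg/mL nicotine in methanol gives distorted peaks that change between runs, despite the very small volume. This study uses 20 mM, at which the same injection gives a well-shaped peak. The cause of the behaviour at low salt is unsettled, but the decision does not depend on it. Exchanging the solvent would add needless handling, and halving the injection would give up signal.

The analysis will proceed as follows.

1. The column will be equilibrated until the baseline is steady, and a methanol blank will be run. The run time will accommodate a nicotine retention factor near 6, which means elution at about seven times the void time.
2. As routine system suitability, repeat 1 µL injections of the highest methanolic calibrant will be overlaid and compared in shape and area. At setup, the same load will also be run in mobile phase, as for any method that relies on this kind of counterion. Both sets are expected to be stable and well shaped.
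3. Calibrants spanning the extract concentrations will be injected. Area will be fitted against concentration, and the residuals will be inspected.
4. Extracts from the two schedules will be run in random order, with check standards interspersed to reveal drift.
5. Each concentration will be multiplied by the extract volume and any dilution factor, then divided by dry leaf mass to give milligrams per gram.
6. The difference between schedule means will be reported with a confidence interval, treating each cured batch as one replicate.

Suitability will be checked again if the conditions change. The study will go ahead with the solvent, volume and eluent as proposed.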